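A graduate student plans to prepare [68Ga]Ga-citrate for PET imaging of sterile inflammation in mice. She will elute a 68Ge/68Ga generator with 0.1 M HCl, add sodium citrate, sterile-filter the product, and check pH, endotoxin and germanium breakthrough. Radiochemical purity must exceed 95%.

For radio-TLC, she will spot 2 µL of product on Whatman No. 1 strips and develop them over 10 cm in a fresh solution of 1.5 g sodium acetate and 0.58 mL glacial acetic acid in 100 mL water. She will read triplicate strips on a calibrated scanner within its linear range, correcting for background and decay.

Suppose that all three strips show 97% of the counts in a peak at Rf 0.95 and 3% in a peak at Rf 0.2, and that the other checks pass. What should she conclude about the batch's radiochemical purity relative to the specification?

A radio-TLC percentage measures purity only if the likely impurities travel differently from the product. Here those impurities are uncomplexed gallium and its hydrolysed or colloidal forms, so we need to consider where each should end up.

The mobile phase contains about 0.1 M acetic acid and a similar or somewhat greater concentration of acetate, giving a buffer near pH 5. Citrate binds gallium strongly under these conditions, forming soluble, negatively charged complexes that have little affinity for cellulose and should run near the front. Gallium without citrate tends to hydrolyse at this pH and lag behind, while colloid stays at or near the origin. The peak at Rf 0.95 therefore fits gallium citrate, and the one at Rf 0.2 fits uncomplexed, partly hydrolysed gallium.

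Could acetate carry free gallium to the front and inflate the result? Nothing she has measured excludes it. Even a weak ligand can keep some of a trace metal in solution when present at 0.1 M, and a soluble acetate complex could move with the solvent much as the citrate does. The slow peak shows that some gallium is retained, but it need not contain all the free gallium. Just over two percent of the total counts hidden under the product would put the batch below the limit, and all three strips would repeat that error however good the scanner is.

She should therefore treat 97% as an upper estimate and hold the batch. Laboratories have had mixed results with this separation, so the deciding step is to develop a strip of her own generator eluate, with no citrate, under identical conditions. A single slow peak with nothing in the product region would support a pass. Activity near the front would mean repeating the purity measurement on another system, such as silica gel iTLC, once it has passed the same eluate check.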